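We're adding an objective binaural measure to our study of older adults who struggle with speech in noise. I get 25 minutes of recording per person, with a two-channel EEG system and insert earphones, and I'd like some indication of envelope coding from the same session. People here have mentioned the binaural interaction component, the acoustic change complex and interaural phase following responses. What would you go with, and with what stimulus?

I'd use the interaural phase modulation following response. Its stimulus also evokes a 40 Hz steady-state response, so you get binaural and envelope measures together.

1. Use a 520 Hz tone, fully amplitude modulated at 40.8 Hz, at 65 to 70 dB SPL. Check audibility and symmetry at 500 Hz first.
2. Reverse the carrier's interaural phase difference between +90° and −90° at every sixth envelope minimum, giving 6.8 reversals per second. Keep the envelopes identical across ears.
3. Record Cz against each mastoid, with a forehead ground and roughly 1 to 100 Hz filtering.
4. Collect two five-minute blocks at ±90°, one at ±45° as a harder condition, and one diotic control, leaving five minutes for repeats.
5. Average epochs of 28 reversals (about 4.12 seconds), and test 6.8 and 40.8 Hz against neighboring frequency bins.

Take your envelope measure from the diotic block, because the sixth harmonic of the reversal response also falls at 40.8 Hz and may inflate that peak. If you also want the envelope response to check recording quality across conditions, modulate at 81.6 Hz, where the harmonics have faded, and reverse at every twelfth minimum. That envelope response is smaller and mainly reflects the brainstem. A silent subtitled film helps prevent drowsiness, which shrinks the reversal and 40 Hz responses.

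The acoustic change complex is better if you want the highest carrier frequency at which someone detects phase changes, but testing several carriers would fill your session. I'd skip the binaural interaction component, since this small difference waveform is often unreliable even in young listeners.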